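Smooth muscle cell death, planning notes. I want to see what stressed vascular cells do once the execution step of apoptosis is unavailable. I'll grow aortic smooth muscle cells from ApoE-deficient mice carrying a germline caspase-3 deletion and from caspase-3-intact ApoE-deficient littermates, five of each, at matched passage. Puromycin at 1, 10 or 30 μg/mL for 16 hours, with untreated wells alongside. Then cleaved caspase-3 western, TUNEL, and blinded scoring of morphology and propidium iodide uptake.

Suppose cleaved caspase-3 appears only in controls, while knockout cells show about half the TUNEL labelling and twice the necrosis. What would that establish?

Caspase-3 cleaves ICAD, releasing the nuclease that makes most of the DNA breaks TUNEL detects in apoptosis. Propidium iodide reports loss of membrane integrity independently of that step. Lower TUNEL alone could just mean that cells die with less DNA fragmentation, so the necrosis score carries the interpretation.

Could the extra necrosis simply be late apoptotic cells losing their membranes? Both genotypes get the same 16 hours, and that route should be at least as available to controls, which execute apoptosis more readily. It is a poor explanation for a doubling in knockouts, especially with morphology scored alongside.

The result would establish that losing caspase-3 shifts puromycin-induced death in these cells away from classical apoptosis and towards necrosis. The western confirms activation in controls and its absence in knockouts. Residual TUNEL is unsurprising, since caspase-7 remains and necrotic DNA can also label.

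I'll report each dose against untreated wells, with five mice per genotype as the replicates. Identifying the necrotic pathway and testing the shift in plaques would come next.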